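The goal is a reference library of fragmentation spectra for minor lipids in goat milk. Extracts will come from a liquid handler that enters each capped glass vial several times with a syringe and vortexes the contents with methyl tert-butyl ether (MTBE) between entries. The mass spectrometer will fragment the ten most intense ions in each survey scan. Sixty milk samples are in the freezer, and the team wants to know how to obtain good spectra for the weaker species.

Start from how a spectrum enters the library. An ion must rank among the ten strongest, so each intense contaminant selected takes a slot. Contaminants can also weaken coeluting lipids by suppressing ionization.

Next, trace what the solvent touches. A standard PTFE/silicone septum presents only PTFE until repeated punctures fracture that face. Vortexing then rinses MTBE over silicone and carries polysiloxanes into the extract. Subtracting a blank afterward cannot recover spectra that were never acquired.

It follows that every layer of the closure must tolerate MTBE. Therefore, cap with plain PTFE discs, which should reduce polysiloxane intensity by about two orders of magnitude.

Removing the elastomer has two consequences. The disc can be cored by a blunt tip, so fit a conical side-port needle (style 5). It also cannot reseal, so spike labeled standards first, keep vials around 4°C, and extract promptly.

Finally, because the contamination requires both piercing and mixing, blanks must undergo both. Search them for a ladder with 74.019 Da steps. Gains in identifications are not established, so count usable milk spectra yourself.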